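If a thin coating protects an implant, will a thick one protect it better? Water-attracting polymer chains grown on a hydrogel can prevent scarring when kept short. Grown without restraint, they can cause more scarring than the bare gel, probably through roughness. Benefits often reverse like this when a formation step is taken too far.

Consider an analytical example.

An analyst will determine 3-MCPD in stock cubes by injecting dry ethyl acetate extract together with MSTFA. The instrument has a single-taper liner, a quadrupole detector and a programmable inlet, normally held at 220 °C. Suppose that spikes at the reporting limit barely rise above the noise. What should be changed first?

The tempting move, 280 °C, resembles growing the coating thicker still, because it intensifies a step that may already be past its best. The side effect here is different, and is probably the flushing of volatile MSTFA from the liner. More heat could shrink the peak again, and the extraction might wrongly take the blame.

Cool the inlet first. The response can be greatest around 100 °C, below the reagent's boiling point of about 130 °C, though only about a third of that from complete derivatization. Because this does not hold in every laboratory, verify it with quadruplicate injections at 70, 100, 130 and 220 °C. Then try injecting at 60 °C and heating at 2 °C/s to 250 °C, with the split closed for 120 seconds, which can raise the yield to about half. Repeat the low spikes under the best conditions.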